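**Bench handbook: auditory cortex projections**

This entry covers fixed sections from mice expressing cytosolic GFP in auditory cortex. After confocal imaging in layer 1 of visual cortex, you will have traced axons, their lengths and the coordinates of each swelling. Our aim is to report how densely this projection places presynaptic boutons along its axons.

1. **Divide swelling count N by length L, and call it varicosity density.** A fill reveals volume, so a third or so of swellings may lack synapses, while synapses on shafts stay hidden. Size cutoffs and second scorers cannot repair this.
2. **Calibrate on our own axons.** Findings vary among labs, and it is unknown whether pathway or technique is responsible.
3. **Image labelled vessels too, then collect volume electron microscopy spanning at least 40–50 µm each way.** Vessel branch points anchor an affine registration.
4. **Trace candidates crossing a 5 µm box at the axon's predicted position.** Drop those straying more than 5 µm from its path. Confirm the survivor with independently marked swellings, since a wrong match corrupts the calibration.
5. **Score swellings and intervening shafts.** You need both to get p, the synaptic fraction of swellings, and s, the fraction of presynaptic sites seen optically.
6. **Report p × N / (s × L).** Include uncertainty in both fractions and resample animals, because each contributes error.
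7. **Without calibration, give N / L with a labelled sensitivity range.** State the assumed p and s, because the errors need not cancel.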